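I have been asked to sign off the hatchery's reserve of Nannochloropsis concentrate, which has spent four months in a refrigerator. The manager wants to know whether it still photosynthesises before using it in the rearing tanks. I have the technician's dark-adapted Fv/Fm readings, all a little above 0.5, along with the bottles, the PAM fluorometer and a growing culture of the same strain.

Ordinarily I would set those readings beside the growing culture's and approve anything close, but that could pass algae with no measurable electron transport. The ratio tells me how efficient the remaining fluorescent photosystem II could be. After months in the cold and dark, I need to see electrons keep moving under illumination.

I will dark-adapt both materials for ten minutes, read Fv/Fm, and run rapid light curves in 20-second steps, going high enough to saturate the growing culture. Each irradiance E gives rETR = 0.5 × E × (Fm′ − F)/Fm′. If the reserve responds, I will fit rETR = E/(aE² + bE + c) and compare the maxima, 1/(b + 2√(ac)). If it does not, and the culture and a filtered blank read properly, I will report undetectable transport. It might still revive, which I can check with further curves over a week or more in good conditions.

I don't know whether this strain is prone to the mismatch. Until I have looked, the manager hears only that variable fluorescence remains.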